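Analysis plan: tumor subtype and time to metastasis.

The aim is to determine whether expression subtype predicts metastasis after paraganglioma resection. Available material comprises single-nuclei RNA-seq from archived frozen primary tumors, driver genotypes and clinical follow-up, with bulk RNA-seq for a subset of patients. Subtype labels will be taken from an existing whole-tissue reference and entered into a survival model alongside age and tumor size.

Labels entering the model will derive from neoplastic nuclei alone, identified by markers and inferred copy-number changes. Their raw counts will be summed per tumor, normalized to the reference, corrected for platform and projected into its embedding. Pooling all nuclei does not reliably reproduce whole tissue, and normal cells could shift labels, distorting the association with metastasis. Pooled profiles will therefore be secondary. Tumors with few neoplastic nuclei will remain unassigned if resampling changes their label. Because findings differ between laboratories, both constructions will be checked against matched bulk before outcomes are examined.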